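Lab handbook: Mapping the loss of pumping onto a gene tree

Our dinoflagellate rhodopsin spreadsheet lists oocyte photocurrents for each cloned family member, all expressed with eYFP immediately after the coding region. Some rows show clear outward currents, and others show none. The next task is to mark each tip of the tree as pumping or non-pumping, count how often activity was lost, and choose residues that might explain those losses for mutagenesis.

1. Recode every silent fusion as undetermined. A C-terminal fluorescent protein or small epitope can switch off a real pump, so these rows could create false losses and misdirect the mutagenesis. Keep the clear positives.
2. Reclone each silent member without a tag, to expose interference at its C terminus.
3. Also build a version for better delivery, since untagged protein may barely reach the surface. Its order is rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin residues 1–10, the candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal.
4. Record both beside the original and a known pump in shared oocyte batches, because expression varies between batches. Support for this design comes from essentially one protein, so judge it gene by gene.
5. Mark a tip as pumping if any version gives confirmed pump currents. Send consistently silent members for an independent assay without tags, since oocytes may not suit them.
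6. Only then count losses and choose residues, treating unresolved tips as missing data.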